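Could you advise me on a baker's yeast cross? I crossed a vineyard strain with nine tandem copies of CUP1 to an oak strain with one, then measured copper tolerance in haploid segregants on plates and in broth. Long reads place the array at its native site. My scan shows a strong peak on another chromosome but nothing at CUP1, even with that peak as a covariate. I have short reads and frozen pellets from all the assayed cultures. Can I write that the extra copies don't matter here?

For now, you can write only that you detected no haplotype effect. Your markers identify which parent supplied the region, but a segregant with vineyard flanks may have lost most of its repeats. Knowing where the array sits does not rule that out.

Start by counting copies in every assayed culture. Take mean deduplicated depth across the repeat and divide by that of the single-copy flanks, using a reference with one repeat unit. Plot the counts by haplotype. Your parents differ by eight, so if the offspring classes differ by four, a linear effect is halved at the marker and you would need about four times as many segregants.

Next, regress tolerance on copies, main-peak genotype and their interaction, keeping plates and broth separate. Check that both genotypes span a useful range of counts, and report each slope with its confidence interval. Treat copies as categories to look for a plateau, then repeat among vineyard-haplotype carriers to separate dosage from linked variants.

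Finally, compare otherwise identical clones in the responsive background, including a single-copy clone, and recount during the assay. Dismiss dosage only if these tests exclude a meaningful effect.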